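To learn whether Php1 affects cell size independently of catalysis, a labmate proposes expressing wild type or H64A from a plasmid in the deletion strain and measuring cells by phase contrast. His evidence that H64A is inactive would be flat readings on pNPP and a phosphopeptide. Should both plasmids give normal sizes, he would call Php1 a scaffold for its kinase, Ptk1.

Checking small substrates is the natural first move, but H64A looks dead on them while still dephosphorylating Ptk1 in vitro. Whether it does so in cells is unsettled, so its rescue could not establish scaffolding.

He should switch to R158A, which is inactive on Ptk1 too. To confirm his preparation, he should incubate phosphorylated Ptk1 with mutant, wild type or buffer, then blot for phosphotyrosine relative to total Ptk1. Once wild type removes the signal and R158A matches buffer, he should measure cell sizes using R158A.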